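Read hastily, T cell data from a breast tumour can suggest that conventional and regulatory cells share many clones. But cells carrying both CD25 and CD127, mostly conventional in blood, can look regulatory there, possibly because they're converting. Apply the blood definition and you manufacture overlap. A sorting rule, moved to new surroundings, can collect a different population.

Keep that in mind for a veterinary problem.

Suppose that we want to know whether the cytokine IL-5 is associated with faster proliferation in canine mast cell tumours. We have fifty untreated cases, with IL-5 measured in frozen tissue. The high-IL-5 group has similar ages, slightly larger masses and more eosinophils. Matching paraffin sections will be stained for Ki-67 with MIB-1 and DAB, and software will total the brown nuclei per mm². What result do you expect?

Once more, a rule is naming cells without any independent check, so whatever else obeys it will lend its properties to the named group. Our rule is that brown means a cycling tumour cell, and the misfiled cells are eosinophils. They accompany IL-5, so expect a positive association, even if the cytokine has nothing to do with tumour division.

The immunologist can set the ambiguous cells apart using markers already measured. Our software can't recognise cell types, so we depend on a particular fact: granulocytes' nonspecific staining is usually weak. Counting all brown nuclei includes them, even per unit area. Grade the nuclei instead, starting with strong at an optical density above roughly 0.56, and shift that limit until recognisable granulocytes drop out. Then test IL-5 against strong nuclei per mm². This appears to shrink the bias, but tumour specificity is unproven, so confirm any remaining association by double labelling for KIT and Ki-67.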